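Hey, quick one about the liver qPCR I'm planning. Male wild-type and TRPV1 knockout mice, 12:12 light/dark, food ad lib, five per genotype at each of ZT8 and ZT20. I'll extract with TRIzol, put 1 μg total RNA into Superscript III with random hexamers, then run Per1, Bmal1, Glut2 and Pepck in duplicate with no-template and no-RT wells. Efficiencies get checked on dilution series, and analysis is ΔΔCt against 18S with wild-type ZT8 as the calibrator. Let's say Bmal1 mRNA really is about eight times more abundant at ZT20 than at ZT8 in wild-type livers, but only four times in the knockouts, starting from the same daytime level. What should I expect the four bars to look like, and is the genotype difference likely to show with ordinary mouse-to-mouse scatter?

Eightfold is three cycles and fourfold is two, so you're looking for a one-cycle difference. Assuming mouse-to-mouse SDs of roughly 0.3–0.5 cycles, five per group gives a standard error of 0.2–0.3 cycles for the ZT20 comparison. Showing that the rise itself is smaller requires the genotype-by-time interaction in a two-way ANOVA on ΔCt, where the error is about 1.4 times larger.

Expect bars near 1 and 8 for wild type, and 1 and 4 for knockouts. The ZT20 genotype difference will probably show, with roughly 80% power or better, while the interaction has roughly a 55–95% chance, depending on your scatter.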